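A system described as unresponsive is often merely less responsive, and a large enough input exposes the difference.

Consider a plant hormone receptor engineered to grip a partner protein when given a synthetic chemical. Its binding pocket probably keeps some attraction for the old hormone, because high doses still trigger weak pairing. Anyone who treats the receptor as blind to the hormone will activate it unintentionally.

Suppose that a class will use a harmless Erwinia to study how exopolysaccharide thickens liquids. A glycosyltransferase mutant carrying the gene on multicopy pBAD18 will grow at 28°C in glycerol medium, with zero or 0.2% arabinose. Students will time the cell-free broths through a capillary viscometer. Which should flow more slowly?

The obvious answer, the induced broth, assumes that the promoter is otherwise silent. But its leakage corresponds to the receptor's leftover affinity, and plasmid number to the high dose. The uninduced broth may be thick already, leading students to decide that the gene contributes nothing.

It may even be the slower one, for a reason the analogy cannot supply. For one such gene, leakage restores normal polysaccharide while induction suppresses it to mutant levels. The mechanism is unknown.

Pilot the exercise with the uninduced culture as a real test of rescue, and use an empty-vector mutant as the thin reference. Include wild type with the gene and with empty vector at both doses, harvested at similar growth phases. If inducing the gene thins the wild-type broth too, attribute the loss to overexpression and use the lowest dose that rescues.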